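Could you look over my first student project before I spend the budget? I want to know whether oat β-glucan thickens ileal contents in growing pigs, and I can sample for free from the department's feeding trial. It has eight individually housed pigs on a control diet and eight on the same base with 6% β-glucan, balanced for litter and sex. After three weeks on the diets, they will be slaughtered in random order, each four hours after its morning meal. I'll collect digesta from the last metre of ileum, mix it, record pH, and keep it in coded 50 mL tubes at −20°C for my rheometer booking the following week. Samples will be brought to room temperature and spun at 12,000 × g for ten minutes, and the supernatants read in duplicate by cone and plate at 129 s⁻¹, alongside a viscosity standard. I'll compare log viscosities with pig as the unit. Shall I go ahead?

The comparison between pigs is sound. Individual housing makes pig the right unit, the fixed interval after feeding limits differences in meal transit, and eight per group should reveal a large effect. Reading at 129 s⁻¹ may understate the viscosity of a shear-thinning fluid, but is unlikely to erase a substantial difference. Cone and plate also needs little liquid, so modest ileal yields should suffice.

My concern is the week in the freezer. A 50 mL tube freezes slowly at −20°C, and as water turns to ice, the β-glucan is crowded into the shrinking volume of liquid. Its chains can then associate into aggregates or gel that may not redissolve at room temperature. Your spin would send that material into the pellet, leaving you to measure a supernatant stripped of some of its thickener. Microbial enzymes also get time to shorten the chains during slow cooling and thawing.

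These losses would not cancel between groups, because the controls have little β-glucan to lose. I can't predict their size, but they could make real thickening look weak or absent while your duplicates agree and the viscosity standard reads perfectly.

Go ahead once you have moved the rheometer booking to the slaughter days, so that nothing is frozen. Spin each coded sample promptly and read it at the same temperature and a similar delay after collection, ideally within two hours. The rest can stay as written.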